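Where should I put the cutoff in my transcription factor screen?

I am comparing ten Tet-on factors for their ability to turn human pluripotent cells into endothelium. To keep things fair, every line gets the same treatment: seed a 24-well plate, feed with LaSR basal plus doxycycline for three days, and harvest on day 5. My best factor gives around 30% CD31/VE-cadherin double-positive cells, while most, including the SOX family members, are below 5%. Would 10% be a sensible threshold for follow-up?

Rerun every factor with and without day 2 replating, in several base media, before setting any cutoff. Identical treatment favors whichever factor happens to suit it. SOX17 can give a few percent VE-cadherin-positive cells when left alone and roughly ten times that after sparse replating. Unpassaged ETV2 cultures can roughly triple their conversion in plain DMEM/F12 compared with LaSR basal.

1. Set up LaSR basal, mTeSR and plain DMEM/F12 arms, matching growth factors and maintenance medium. Induce at about 10% confluence, and include near-confluent wells and uninduced controls.

2. In each medium, leave some wells undisturbed. Dissociate the others with Accutase on day 2 and replate on laminin-511 fragment at about 18,000 cells/cm², with doxycycline and 5 µM Y-27632. Try densities on either side too.

3. Compare three, four and five days of induction, expecting a smaller gain than from replating. Titrate doxycycline, bearing in mind that SOX17 needs at least 500 ng/mL for full effect.

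4. Score VE-cadherin, CD34 and CD31 individually. SOX17 alone gives little CD31, so your double-positive gate would miss it.

5. Only then supply missing markers with growth factors. For replated SOX17 cells, 25 ng/mL FGF2 from day 2 raises CD31, whereas VEGF and EGF do little. Also compare maintenance media, as E8 can outperform TeSR.

6. Rank on purity and on yield per starting cell, which is (positive fraction × cells harvested) ÷ (fraction of the day 2 suspension replated × starting cells).

7. Verify hits in another line, including acetylated LDL uptake, tube formation and the ICAM1 response to TNF-α.

Support for replating is thin beyond SOX17 in one line, and its mechanism is unsettled, so let your undisturbed controls tell you where it helps. If a factor is expressed and remains low across media, handling, densities and induction lengths, you can reasonably cut it.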